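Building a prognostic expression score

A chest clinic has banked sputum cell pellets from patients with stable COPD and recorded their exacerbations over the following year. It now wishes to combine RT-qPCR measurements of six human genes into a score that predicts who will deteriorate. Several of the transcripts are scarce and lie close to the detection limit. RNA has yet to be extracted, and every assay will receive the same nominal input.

Begin by disrupting each pellet with mixed 0.5 and 1.0 mm ceramic beads, vortexing for 5 minutes in 350–600 µL of Buffer RLT Plus per aliquot of about one million cells. Allow for buffer lost among the beads. After a 1-minute spin at 12,000 × g, transfer the supernatant to the RNeasy Plus Mini gDNA eliminator column. Recover RNA from the flow-through, using no DNase.

Without beads, resident bacteria probably remain whole, and their DNA evades removal and is measured as RNA. Heavily contaminated samples then receive too little template, and scarce transcripts can drop out, a loss that reference genes cannot correct. The score could partly reflect bacterial burden. Repeated DNase treatment also endangers weak signals by degrading RNA.

This approach has had little validation, so compare bead-treated and untreated halves of a few pellets before committing the bank. Look for loss of the band in universal bacterial PCR without reverse transcription, having first tested the polymerase without template. Fit the score only once the extraction passes this check.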